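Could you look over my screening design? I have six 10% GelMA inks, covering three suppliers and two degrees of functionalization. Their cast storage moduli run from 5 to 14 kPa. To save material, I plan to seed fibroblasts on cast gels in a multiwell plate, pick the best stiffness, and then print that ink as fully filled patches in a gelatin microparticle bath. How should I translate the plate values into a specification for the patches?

Your screen uses castings while your patches come from a particle bath, and that switch may outweigh every difference among your inks. They span less than threefold, whereas bath printing can cost more than sixteenfold. Gelatin particles probably lodge in the ink and melt into pores, even in fully filled patches, so a modest dilution correction will not cover it.

For now, divide by 15–20. Even your stiffest ink might give only 0.7–0.9 kPa or less, below everything on your plate. That rough factor has support only for a highly functionalized formulation, so do not assume it fits all six or preserves their ranking.

Move printing ahead of the cell screen. Make about three independent batches per candidate, noting extrusion pressure, and cast some of each ink alongside. Clear the bath, then compare 8 mm punches on sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Write your specification from those printed values, and run the fibroblast screen on the prints that come closest to your needs.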